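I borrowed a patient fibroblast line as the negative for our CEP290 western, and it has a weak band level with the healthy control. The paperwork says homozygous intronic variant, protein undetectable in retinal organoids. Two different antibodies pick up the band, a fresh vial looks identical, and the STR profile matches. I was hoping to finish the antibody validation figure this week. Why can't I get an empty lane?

Your line probably makes some real CEP290. Intronic splice variants often allow some normal splicing, and the amount depends on cell type. The common c.2991+1655A>G variant behaves this way: its cryptic exon is included much more in photoreceptors, while fibroblasts retain some normal transcript and full-length protein. The organoid result can therefore be right without predicting an empty fibroblast lane.

Two antibodies agreeing makes cross-reactivity unlikely, and the fresh vial and STR match argue against a mix-up. For this week, I would do the following:

- Get the exact variant from the lender and ask whether they have blotted the fibroblasts.
- Transfect patient and healthy cells with two independent CEP290 siRNAs and a nontargeting control at 10 to 20 nM, then blot at 72 hours. If the band falls in both, that confirms its identity. If it stays despite good mRNA knockdown, try 96 hours before reconsidering cross-reactivity.
- Run RT-PCR across the affected exons, looking for correctly spliced product alongside the aberrant one, which may be faint because of nonsense-mediated decay.

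Label the patient lane as reduced expression and show it beside the knockdown, which makes a sound validation figure. If you need a truly empty lane, borrow a verified CEP290 knockout lysate, for example from RPE1 cells.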